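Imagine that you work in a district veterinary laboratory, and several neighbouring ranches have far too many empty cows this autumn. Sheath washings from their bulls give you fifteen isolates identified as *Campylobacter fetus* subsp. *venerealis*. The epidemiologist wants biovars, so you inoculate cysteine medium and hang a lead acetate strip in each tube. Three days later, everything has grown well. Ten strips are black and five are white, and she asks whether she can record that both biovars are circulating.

Those five white strips are only three days old. Biovar intermedius makes hydrogen sulfide, but roughly one isolate in five has not made enough to show by then, and healthy growth does not rule that out. Tell her that those biovars are pending. Report the infection now, since either biovar causes it.

Let us take the procedure in order. First, make sure the subspecies rests on PCR for both nahE and ISCfe1. Subspecies *fetus* usually blackens strips too, *C. hyointestinalis* can carry ISCfe1, and glycine tolerance can mislead. If older primers give you nahE without ISCfe1, retest with ISC2 primers.

Second, incubate microaerobically at 37 °C in a sealed container. Include an uninoculated control, so that contamination does not pass for a late reaction, and ideally a known strain of each biovar.

Third, and this matters most, read at 72 hours and again at five days. Black on either occasion means intermedius. Those two extra days recover most of the isolates you would have misnamed.

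Fourth, run the L-cysteine transporter PCR on whatever stays white, or run it straight away if she cannot wait. Intermedius gives 714 base pairs, while venerealis, with its partial deletion, gives 310. If PCR says intermedius against a white strip, favour PCR and report both. Sequencing can check the transporter.

Finally, state your method and incubation time, and call a five-day negative presumptive if you have no PCR.

How suspicious should you be of white paper? Assuming no false positives, the chance that it hides intermedius is pm/(pm + 1 − p), where p is the local share of intermedius and m is the miss rate. Take m as 0.2. If p is 0.8, nearly half your early negatives are wrong, but if p is 0.2, only about one in twenty is.

The evidence for five days is thin, and it does not extend to longer incubation or other media. Estimate p and m yourselves by comparing both readings with PCR.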